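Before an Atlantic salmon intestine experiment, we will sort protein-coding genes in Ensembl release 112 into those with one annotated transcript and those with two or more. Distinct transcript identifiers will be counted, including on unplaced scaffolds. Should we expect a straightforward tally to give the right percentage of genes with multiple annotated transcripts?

Comments. This relies on an automated inventory, and inventories that stop adding entries at a fixed number understate their largest cases. Salmon counts in this release finish at ten, probably artificially, which can depress mean isoform numbers.

To change your percentage, though, such a limit would have to move a gene between your two classes. A gene listed with ten transcripts belongs under "two or more" whether its full count is ten or thirty. Expect the tally to give the right annotated percentage, and proceed as drafted.

1. Count transcripts for each protein-coding gene.
2. Assign every gene to its class, including those with ten.
3. Divide the number with multiple transcripts by the total, and express it as a percentage.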